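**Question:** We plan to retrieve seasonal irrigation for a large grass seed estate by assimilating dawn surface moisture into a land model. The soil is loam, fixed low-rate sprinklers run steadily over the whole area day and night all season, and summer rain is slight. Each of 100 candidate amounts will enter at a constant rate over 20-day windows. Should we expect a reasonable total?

**Best answer:** You are prescribing when water arrives while fitting how much, and a fitted quantity generally compensates for mistakes in the prescribed ones.

On farms watered in morning bursts, that can be costly. Bursts can leave modelled soil wetter on average than steady delivery, and 0.01 cm³/cm³ can mean 20% more retrieved water. Totals can end up half too high while correlating beautifully. Findings differ between labs, so anyone studying such farms should check with a synthetic season.

However, this requires the assumed schedule to differ from the real one. Your sprinklers never stop, so a constant rate describes them correctly and leaves no timing error to compensate for. Run your constant-rate candidates as planned, and expect a reasonable total provided modelled and observed moisture agree over comparable unirrigated land.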